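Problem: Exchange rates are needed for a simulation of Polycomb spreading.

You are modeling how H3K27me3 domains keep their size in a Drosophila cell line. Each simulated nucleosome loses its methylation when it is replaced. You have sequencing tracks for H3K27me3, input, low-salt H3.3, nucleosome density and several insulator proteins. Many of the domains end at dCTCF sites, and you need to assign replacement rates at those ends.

The usual shortcut is to scale replacement rate to H3.3 signal, and at these ends it can point the parameter the wrong way. H3.3 peaks beside dCTCF boundaries, yet metabolic labeling shows slower turnover there than in nearby chromatin. Your simulation would halt spreading by rapidly erasing methylation at positions where replacement is probably slow. Calibrating on the whole genome or on GAGA factor (GAF) sites will not expose the error, because the two signals agree there.

Remedy: Base the boundary rates on new-histone labeling, such as CATCH-IT, from the cell type being modeled.

1. Bin input-normalized H3K27me3 at 200 bp. Calculate T = (L − R)/√min(L, R), where L and R are the left and right mean signals, floored above zero.
2. Find candidates with 4 kb flanks, using a threshold from randomly resampled bins. Place each boundary at the bin with the largest |T(4 kb) × T(600 bp)|. This requires sharp transitions, so do not substitute whole-embryo data.
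3. Turn all boundaries the same way, and verify that expression and active marks are higher on the euchromatic side.
4. Make separate parameter classes according to the proteins bound within 1 kb. Retain each protein's non-boundary sites as a reference.
5. Overlay H3.3, labeling and density for each class. Assign faster or slower replacement from labeling at the H3.3 peak relative to its flanks. Both signals should rise at GAF sites.
6. Account for occupancy before accepting a dip, since fewer nucleosomes can mean less label.

If labeling is unavailable, leave the boundary rate as a free parameter and include values below the neighboring rate, which is the likely direction at dCTCF boundaries. The support is limited to averaged profiles in one fly line. It provides neither an effect size nor rates for individual sites, and it does not establish what stops a domain from spreading.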